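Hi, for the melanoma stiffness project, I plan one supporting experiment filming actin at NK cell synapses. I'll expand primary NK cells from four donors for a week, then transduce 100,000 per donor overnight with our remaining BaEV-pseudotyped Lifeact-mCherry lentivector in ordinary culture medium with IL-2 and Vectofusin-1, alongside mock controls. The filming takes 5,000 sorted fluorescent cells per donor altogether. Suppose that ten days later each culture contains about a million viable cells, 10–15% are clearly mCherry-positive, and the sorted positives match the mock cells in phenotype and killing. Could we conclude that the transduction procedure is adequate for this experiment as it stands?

The requirement is 5,000 sorted fluorescent cells per donor. A million viable cells at 10–15% positivity contains 100,000–150,000 candidates. Even if sorting and recovery lose half, 50,000–75,000 remain, at least ten times the number needed. A higher transduction rate would therefore add nothing necessary, and the limited vector stock is no obstacle if one round supplies all the filming.

Fluorescence shortly after transduction can come from protein carried in with vector particles or from unintegrated vector. Here, however, ten days have passed and the cultures have expanded about tenfold. Dilution and protein turnover should have greatly reduced such signals, making them a poor explanation for a clearly positive population. Later silencing would have to remove most of the usable cells between sorting and filming to exhaust the margin, which is unlikely over a few days.

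Transduction might favour a particular NK subset, or the reporter might impair function. The sorted positives match mock cells in phenotype and killing across four donors, which argues against either effect being large. Lifeact can alter actin dynamics at high expression, and killing does not test every detail of those dynamics. However, at 10–15% positivity, random integration would leave more than nine in ten positive cells with a single copy. Uneven susceptibility would lower that fraction, and expression also depends on the promoter, but neither the likely copy number nor the preserved function suggests a disturbance that would undermine a supporting imaging experiment. Any acute effects of overnight Vectofusin-1 exposure have had ten days to subside.

On the stated results, the risk of having too few cells or materially unrepresentative ones is small. The transduction procedure is adequate for this experiment, and filming can proceed as planned.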